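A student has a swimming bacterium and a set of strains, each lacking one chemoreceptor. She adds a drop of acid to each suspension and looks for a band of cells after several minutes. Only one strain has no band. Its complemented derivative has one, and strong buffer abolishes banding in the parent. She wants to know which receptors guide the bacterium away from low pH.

Question 1. Is the bandless strain unable to sense gradients?

Not necessarily. The drop can acidify the whole suspension, and a strain that fails there may still escape local acid normally.

Question 2. Don't her controls settle it?

No. They implicate the gene and acidity without separating gradient from background pH.

Question 3. What should she measure?

She should film the first 10–30 seconds around a microneedle steadily releasing acid at unchanged bulk pH, dividing swimmer counts by preinsertion counts. Testing combined knockouts alongside singles reveals receptors that back each other up.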